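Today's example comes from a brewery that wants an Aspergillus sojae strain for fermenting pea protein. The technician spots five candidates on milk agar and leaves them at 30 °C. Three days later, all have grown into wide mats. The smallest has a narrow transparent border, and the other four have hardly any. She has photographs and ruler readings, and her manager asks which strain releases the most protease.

You might choose the smallest, but think about the agar underneath the other four. A quick mold can cover ground as fast as its enzymes clear it, so the ruler penalizes it for growing. Could you look sooner? You could, but there may be too little enzyme yet to see anything.

What you want is to stop the mold and let the enzyme carry on, and a refrigerator does that. Protease already in the agar keeps diffusing and slowly digesting in the cold.

So spot about 1,000 conidia on matching replicate plates and give them three days at 30 °C. Trace each edge, protect the plates from drying, and give them all seven days at 4 °C. Then subtract the colony diameter from the clearing diameter and halve the answer. Report all three numbers.

This schedule has little testing behind it, so try it on your species first. Colonies should stay within their tracings, a known producer should clear beyond its edge, and blank agar should remain opaque. Finally, cold may favor certain enzymes, so check your winner's supernatant at the fermentation's pH and temperature.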